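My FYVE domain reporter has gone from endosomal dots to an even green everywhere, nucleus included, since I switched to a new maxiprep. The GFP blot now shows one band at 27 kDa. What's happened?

Your new maxiprep is almost certainly expressing GFP alone. Free GFP is 27 kDa and spreads evenly through the cytoplasm and nucleus, whereas an intact reporter that had merely lost PI3P binding would still run at its full size.

- Most likely you grew empty vector, through a tube mix-up or a mixed stock.
- If it's a tandem 2xFYVE, recombination is possible, although that usually leaves one domain and a band larger than GFP.
- Less likely, you picked a clone with a stop or frameshift just after an N-terminal GFP.

Digest the old and new preps side by side with enzymes that release the insert, and send the new one for whole-plasmid sequencing. A missing or shortened insert will show on the gel, while sequencing will catch a point mutation and identify the backbone. If the sequence is correct, transfect both preps in parallel and blot fresh lysates with protease inhibitors to check for cleavage.

To recover, retransform from the old prep or original stock. Even an apparently empty tube rinsed with 10 µl of water usually gives colonies. For a tandem construct, use Stbl3 or NEB Stable at 30°C. Pick single colonies, verify a miniprep by sequencing and a quick transfection for dots, then grow the maxi and make a glycerol stock from that same clone.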